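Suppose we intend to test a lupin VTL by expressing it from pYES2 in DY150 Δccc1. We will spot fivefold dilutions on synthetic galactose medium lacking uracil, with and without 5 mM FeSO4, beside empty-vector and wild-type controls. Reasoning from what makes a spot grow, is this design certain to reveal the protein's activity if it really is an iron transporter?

Choosing DY150 is the step that counts most, though it cannot guarantee rescue by a new protein. The reasoning runs as follows.

Deleting CCC1 removes the yeast's vacuolar iron transporter, so the cells grow poorly on high iron. A foreign transporter becomes visible only if it lifts growth above that of the empty-vector mutant. The signal is therefore the gap between those two, and reaching wild-type growth is unnecessary.

That gap depends on the host as well as the protein. For unknown reasons, Medicago VTL4 and VTL8 produce partial rescue in DY150, a W303 derivative, and none in BY4741. It follows that a BY4741 negative cannot establish inactivity, and that testing should start in DY150.

It also follows that a negative needs evidence that the plates could reveal a VTL. Arabidopsis VIT1 alone cannot supply this, so add VTL4 or VTL8 beside it.

Go ahead with those controls. If the lupin construct reproducibly beats empty vector, call it rescue. If it fails while the known VTL succeeds, check its expression and localisation next.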